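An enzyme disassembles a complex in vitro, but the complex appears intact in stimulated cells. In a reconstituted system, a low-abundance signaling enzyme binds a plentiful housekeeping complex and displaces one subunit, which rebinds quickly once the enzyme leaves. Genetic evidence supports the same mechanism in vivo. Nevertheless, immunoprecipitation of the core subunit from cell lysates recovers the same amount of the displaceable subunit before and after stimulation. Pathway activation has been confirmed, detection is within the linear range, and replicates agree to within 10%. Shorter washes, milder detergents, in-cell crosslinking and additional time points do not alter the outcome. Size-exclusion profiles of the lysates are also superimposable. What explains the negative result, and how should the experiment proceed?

The most likely explanation is that only a tiny fraction of the complex is disassembled at any moment. The enzyme is scarce and the subunit rebinds as soon as it leaves, so displacement is roughly limited to the complexes it currently occupies. With one enzyme per hundred complexes, the expected loss is about 1% at most, well within your 10% variation. Size exclusion averages over the same pool, and gentler handling or crosslinking cannot enlarge the effect. The result therefore fits the mechanism, and further optimization of this IP is unlikely to help.

First, measure the enzyme-to-complex ratio by quantitative blotting against your purified proteins. A ratio of a few percent or less would confirm that the bulk assay cannot see the change.

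Next, immunoprecipitate the enzyme, ideally tagged at its endogenous locus, and measure the ratio of displaceable subunit to core. Compare this with a core IP, loading equal amounts of core. The prediction is that enzyme-bound complexes lack the subunit, and that stimulation increases the amount of core recovered. Start with several milligrams of lysate, keep capture to about an hour, and include an untagged control and a binding-defective enzyme. Your crosslinking protocol is useful here, because it can hold a brief interaction together. If displacement requires catalysis, an inactive enzyme that still binds makes an excellent control, since it should recover intact complexes. Targeted mass spectrometry will help if the bands are faint.

Should recovery be too low, overexpress active enzyme or use a variant that releases slowly, pushing enough complex into the displaced state for the original assay to detect. This demonstrates sufficiency in cells, though not at native levels. For that, measure subunit exchange instead, by inducing a tagged subunit briefly and following its entry into pre-existing complexes with and without stimulation. Exchange accumulates over repeated enzyme visits, so it can reveal a rare event, provided spontaneous exchange is slow.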